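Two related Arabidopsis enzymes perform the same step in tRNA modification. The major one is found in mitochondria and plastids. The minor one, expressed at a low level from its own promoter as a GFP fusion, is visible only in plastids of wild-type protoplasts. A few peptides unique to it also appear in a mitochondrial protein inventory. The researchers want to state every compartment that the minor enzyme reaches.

The usual approach is to raise the laser power and list whatever appears in wild type, but this assumes that untagged proteins have no influence on the picture. An abundant, redundant paralog can keep one pool of a scarce protein undetectable even under sensitive imaging.

What appears therefore depends on targeting, genetic background and expression level. To learn about the first, vary the other two separately.

Background matters most, because it can be changed while keeping the native promoter. Transfect the existing fusion into wild type and a verified, healthy knockout of the major enzyme. Next, vary expression by giving wild type a UBIQUITIN10-driven version. Image after about 24 hours, matching settings between genotypes and scoring mitochondrial dye overlap in single sections. Tagged major enzyme provides the positive control, and dye-only cells of each genotype define background.

Mitochondrial labeling after both changes supports dual targeting. Labeling only under the strong promoter may be an artifact. State the conditions for each location. This reasoning has a slim experimental basis and establishes no mechanism, so check it with mitochondria-specific complementation.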